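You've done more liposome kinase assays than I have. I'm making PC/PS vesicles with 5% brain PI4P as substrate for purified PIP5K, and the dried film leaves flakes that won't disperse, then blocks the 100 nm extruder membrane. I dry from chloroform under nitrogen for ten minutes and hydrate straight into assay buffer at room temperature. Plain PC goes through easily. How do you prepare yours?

The likeliest culprit is magnesium in your assay buffer, which aggregates PS and PI4P but barely affects PC. Residual solvent and PI4P precipitating from neat chloroform can also cause flakes. I don't work at a bench, but this is the preparation I'd recommend.

1. Mix the lipids in glass in 2:1 chloroform/methanol. If the PI4P stock is cloudy, dissolve it in 20:9:1 chloroform/methanol/water first.
2. Dry under nitrogen at about 35 °C, then under vacuum for at least an hour.
3. Hydrate to 1 to 2 mM lipid in 25 mM HEPES pH 7.4, 100 mM NaCl and 0.5 mM EGTA for 30 to 60 minutes, vortexing occasionally. Room temperature is fine for unsaturated lipids.
4. Freeze and thaw five times, then extrude for 21 passes, starting with a 400 nm membrane if it resists.
5. Add magnesium with the ATP when starting the reaction, aiming for 1 to 2 mM free.

To confirm the cause, add EDTA in excess of the magnesium to some failed suspension and vortex. If the flakes disperse, changing the buffer should be enough. If fresh films still flake without magnesium, try PC/PS alone to see whether the PI4P stock is responsible. Bath sonication is a workable fallback when vesicle size isn't critical.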